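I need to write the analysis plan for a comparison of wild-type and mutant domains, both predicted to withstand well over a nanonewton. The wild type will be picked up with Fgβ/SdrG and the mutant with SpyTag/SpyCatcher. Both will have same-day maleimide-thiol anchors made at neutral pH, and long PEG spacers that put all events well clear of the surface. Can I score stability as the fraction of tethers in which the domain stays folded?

Surface adhesion would normally worry me, but the spacers separate it from the events I need. However, my score assumes that both groups face an equal challenge, and one uses its attachments repeatedly while the other uses them once. If attachments harden with use, the first group gets the harsher test, and the second looks more resistant merely because its test ends early.

Here the mutant is the one likely to be let off. Its tethers may detach before it can unfold, and I would credit the mutation with stabilising it.

The covalent handle can give the lower force ceiling. Anchors that survive many SdrG pulls have probably undergone force-assisted opening of their succinimide rings, which strengthens them. Spy tethers meet their only pull with the weaker, closed adduct. I'll therefore ask for both variants on Fgβ/SdrG. If that is impossible, I'll drop the simple fraction, record the detachment force of every fingerprint-verified tether, and treat each folded survivor as a lower bound at that force. I'll compare the variants only at matched loading rates, within the range that both sets actually reach.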